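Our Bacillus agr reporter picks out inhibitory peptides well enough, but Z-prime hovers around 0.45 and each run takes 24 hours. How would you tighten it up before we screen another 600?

I'd first try reading much earlier, using a standardized exponential-phase inoculum. By 24 hours, evaporation, clumping, sporulation and breakdown of the activating peptide (AIP) can all add scatter, so a shorter run may solve both problems.

Run one plate of alternating activated and fully inhibited columns, plus a few wells without AIP, reading GFP and OD every 30 minutes. Calculate Z-prime at each time and take the earliest point where it stays above about 0.6. I'd hope for five to eight hours. The same plate will tell you what else to fix:

- If the activated wells are noisiest, your AIP dose may be on the steep part of the curve. Retitrate at the new read time and use about the EC80, since saturating it hides competitive inhibitors. Use single-use aliquots and medium buffered near pH 7.

- If OD varies, grow the starter to 0.3 to 0.5, dilute to about 0.05 to 0.1, and keep it mixed while dispensing. Adding AIP to the bulk cells immediately before dispensing onto the peptides removes a small-volume pipetting step.

- If the edges differ, prewarm the medium and plates, use a breathable seal in a humidified shaker, and fill the outer wells with water if necessary. Stripes usually point to the pipette or dispenser.

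- If the wells agree but the signal is weak, use black plates and a low-fluorescence defined medium, or resuspend in PBS before reading.

- If the cells are bright without AIP, basal AgrA activity may be narrowing your window. If AgrC and AgrA are inducible, try less inducer, then recheck growth and your control inhibitor, since inhibition can weaken too.

Check Z-prime using both blank-subtracted GFP and GFP per OD, because dividing by a noisy OD can make it worse. Keep OD to flag toxicity either way.

Before committing the 600, confirm Z-prime above 0.5 on three days, with at least eight of each control per plate and matched DMSO. Include a few known weak hits to check that you still detect them.

If GFP really needs overnight, a luciferase reporter should be faster, but I wouldn't rebuild for 600 peptides. Even 0.45 is workable if you run plates in parallel, screen in duplicate and confirm by dose response.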